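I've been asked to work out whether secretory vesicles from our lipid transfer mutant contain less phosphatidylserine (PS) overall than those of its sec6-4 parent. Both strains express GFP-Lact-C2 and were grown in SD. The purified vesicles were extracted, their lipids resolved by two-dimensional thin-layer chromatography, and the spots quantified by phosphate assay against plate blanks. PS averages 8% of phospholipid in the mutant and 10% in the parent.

Would a plain ratio mislead me here? It would if I were estimating exposure from Lact-C2 fluorescence, since vesicles from SD cultures can give substantial signal without any PS. I would then need to subtract the reading from cho1Δ vesicles grown in the same medium.

These numbers, though, come from phosphate in separated lipid spots, so the probe's fluorescence never enters them. I'll compare them directly: 8/10 puts the mutant at 80% of the parent's PS content per phospholipid. I'll add the uncertainty across preparations and label the result as total vesicle PS.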